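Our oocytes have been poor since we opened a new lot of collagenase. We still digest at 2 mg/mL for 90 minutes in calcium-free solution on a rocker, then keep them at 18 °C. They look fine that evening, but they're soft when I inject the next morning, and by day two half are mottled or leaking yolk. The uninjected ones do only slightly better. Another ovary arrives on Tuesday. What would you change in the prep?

I'd cut the digestion, because this looks like a more active lot. The same weight can carry very different collagenase and protease activities, and overdigested oocytes often look fine until the next day. Since the uninjected ones also die, injection is a minor factor.

On Tuesday, I'd do the following:

- Tear the ovary into clumps of 10 to 20 oocytes and rinse until clear, so they digest evenly.
- Drop to 1 mg/mL and remove portions at 30, 45, 60 and 90 minutes, rocking gently at about 20 °C. Run a small portion under your old conditions for comparison.
- Stop the main batch when roughly half the oocytes are free. Waiting for the last clumps overdigests the rest.
- Wash five or six times in calcium-free solution with 0.1% BSA before returning them to ND96 or Barth's with calcium, which would boost any remaining enzyme.
- Let them recover overnight and inject only firm, evenly pigmented stage V and VI cells. Keep them uncrowded at 16 to 18 °C with 50 µg/mL gentamicin, changing the medium and removing dying cells daily.

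Also keep about twenty hand-isolated oocytes that never see enzyme. If these stay healthy while survival falls with digestion time, you have your answer. If they deteriorate too, remake the medium, check that it is around pH 7.5 and 200 mOsm, and verify the incubator temperature. If those are fine, ask the supplier about the frogs and shipping.

If every digestion long enough to remove the follicles also softens the cells, digest for just 20 to 30 minutes and finish with forceps, which should still give you enough for the week. Adding 1 mg/mL soybean trypsin inhibitor can also help with a protease-rich lot.

Before Tuesday, compare the two lots' certificates, especially the tryptic and clostripain activities, and request a sample matched to the old one. Once a lot works, reserve a year's supply.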